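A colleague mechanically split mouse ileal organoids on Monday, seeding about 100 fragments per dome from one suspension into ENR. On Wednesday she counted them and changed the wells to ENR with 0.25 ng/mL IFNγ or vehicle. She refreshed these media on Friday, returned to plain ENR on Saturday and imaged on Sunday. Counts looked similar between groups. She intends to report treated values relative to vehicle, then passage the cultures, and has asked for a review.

Her comparison is sound, and she can proceed as planned.

IFNγ assays become misleading when the cytokine reaches fragments within minutes of mechanical disruption. Injury and cytokine together reduce establishment, which then looks like growth inhibition, and vehicle wells cannot remove the bias. At this dose, 90 minutes of recovery avoids that loss. Her cultures were split on Monday and first treated on Wednesday, so they had two days. Her three-day exposure also ends before the five days at which stem cell depletion becomes a concern.

She should finish the work in the ordinary way.

1. Count viable organoids in Sunday's images, applying the same criteria to every well. Check Wednesday's counts to confirm that the groups started out comparable.
2. Measure organoid areas and summarize them by well. Number mainly describes establishment and survival, whereas area describes growth, so both belong in the report.
3. For each measure, divide the treated mean by the vehicle mean from the same experiment.
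4. Passage on Monday, which is day 7, using one split ratio and plain ENR throughout.
5. Count on Thursday and divide the treated count by the vehicle count to obtain relative growth after passage.
6. Repeat with independent cultures and report how much the ratios vary.

Similar counts are plausible, because low-dose IFNγ may leave organoid number unchanged in complete ENR. She can report that she saw no evident change in number at this dose and on this schedule. Whether the organoids grew larger is a question for the area measurements, and Thursday's count will show how well they form new organoids. Nothing in her timing calls for an additional recovery step or a redesigned experiment.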